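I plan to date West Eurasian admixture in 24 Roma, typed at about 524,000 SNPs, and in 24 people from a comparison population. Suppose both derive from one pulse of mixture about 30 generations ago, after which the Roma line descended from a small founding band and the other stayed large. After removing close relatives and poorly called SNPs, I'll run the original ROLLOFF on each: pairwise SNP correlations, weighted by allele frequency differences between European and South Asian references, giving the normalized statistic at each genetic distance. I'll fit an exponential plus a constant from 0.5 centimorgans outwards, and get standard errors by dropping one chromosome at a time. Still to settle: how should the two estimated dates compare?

The Roma date should come out more recent than the comparison date, even though the true dates are identical. The comparison population should give about 30 generations, and the Roma fewer, by an amount that depends on the strength and timing of the founder event.

Admixture creates linkage disequilibrium that decays roughly as exp(−nd), where n is generations and d is distance in morgans. For 30 generations, it falls by a factor of e over about 3.3 centimorgans. A small founding band adds its own correlations, because descendants share long stretches of a few haplotypes.

Would those extra correlations simply average away? In the numerator they largely do, since their signs are random with respect to the European–South Asian weights. However, the original statistic is normalized, and its denominator contains the square root of the summed squared SNP correlations in each distance bin. Squared terms don't cancel. The founder event inflates them most at short distances, so the curve is pushed down most at its near end. It looks flatter, and slower decay is read as more recent mixture.

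Starting at 0.5 centimorgans won't remove this. That cutoff excludes most ancient background disequilibrium, but a founder event within the last 30 generations leaves correlations over several centimorgans, across the range that determines the fit. The fitted constant cannot absorb a distance-dependent distortion. Dropping chromosomes won't expose it either, because all share the same history, so the wrong date could have a small standard error.

I'll use weighted covariance without the distance-dependent normalization, as in modified ROLLOFF or ALDER, and check it on simulations with and without a bottleneck. Both populations should then give about 30 generations, with more uncertainty for the Roma. A younger date from the original statistic would not be evidence of later admixture.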